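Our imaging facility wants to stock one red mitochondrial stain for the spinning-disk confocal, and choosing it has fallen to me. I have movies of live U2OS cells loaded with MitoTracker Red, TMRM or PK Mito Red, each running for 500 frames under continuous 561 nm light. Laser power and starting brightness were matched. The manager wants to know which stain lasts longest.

These movies arise from light that both bleaches dye and injures mitochondria. Injured mitochondria can release dye into the endoplasmic reticulum (ER), where it goes on glowing. If I simply average each cell, a leaky stain could hold steady, even brighten, and wrongly win.

So I need to find the mitochondria afresh in every frame. I will lightly smooth a copy and recalculate an Otsu threshold per frame, since a fixed cutoff drops fading pixels and hides loss. From the unfiltered images I will take mean intensities for the mask (M), whole cell (C), cytoplasm beyond a slightly dilated mask (O) and empty background (B).

My ranking will rest on [M(n) − B(n)]/[M(1) − B(1)] at frame n, summarized as frames to 20% loss and final retention, with the matching C curve beside it. Separately, I will follow (O − B)/(M − B) for escaped dye and mitochondrial width for swelling, although this microscope may miss slight widening.

This masking is not a validated standard, so I will vary the threshold, recheck the ranking, and stop any curve where masks admit ER or lose dim mitochondria.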